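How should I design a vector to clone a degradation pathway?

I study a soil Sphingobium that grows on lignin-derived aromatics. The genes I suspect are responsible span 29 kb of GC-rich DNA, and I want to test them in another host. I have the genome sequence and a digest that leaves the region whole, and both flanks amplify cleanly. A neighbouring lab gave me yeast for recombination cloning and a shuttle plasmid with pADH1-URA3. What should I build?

Build a plasmid in which two arms of roughly 1 kb bracket the complete pADH1-URA3 unit. Copy them from the edges of your region, inside the restriction fragment, keeping their chromosomal order and direction and including the outer genes' promoters. Between pADH1 and URA3, leave just a short linker with a unique site, and open the plasmid there. Make sure no second cassette remains.

The familiar alternative squeezes 50 bp hooks into that junction, which accepts only about 130 bp. It is cheap and sometimes works, but it can leave you without clones, probably because so little homology recombines poorly. External arms escape the size limit while retaining selection against empty plasmid. Cells that simply rejoin the cut express URA3 and die on 5-FOA, and cells that take in your pathway lose URA3.

Give spheroplasts 0.1–0.2 µg of cut plasmid and 2–4 µg of digest, and select for the backbone marker with 1 mg/ml 5-FOA. Experience with this arrangement is slight and comes from Streptomyces, so judge it by PCR of both ends and the middle, followed by restriction mapping.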